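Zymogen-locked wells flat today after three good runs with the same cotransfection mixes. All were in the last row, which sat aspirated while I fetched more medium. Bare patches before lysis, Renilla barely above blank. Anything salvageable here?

Not from that row, unfortunately. The cells almost certainly dried out while it sat aspirated, which explains both the bare patches and the missing Renilla. With the denominator near blank, the ratios are meaningless, and rereading or using more lysate won't recover them. Those wells say nothing about the zymogen-locked construct and don't count against your three good runs.

The other rows are usable if their monolayers were intact, their Renilla is in the usual range and the controls behaved. Exclude the whole dried row, including any wells that look passable, and record the reason with the raw counts. Avoid comparing today's wildtype with zymogen-locked values from another day.

If the three earlier runs were independent transfections and already answer the question, you may not need a replacement. If you do want a fourth, keep the same DNA amounts and change only the handling:

- Include vector, wildtype and your usual negative control alongside the zymogen-locked wells, so the plate stands alone.
- Have warm medium open in the hood before aspirating, and refill each row within about 30 seconds. If you have to step away, leave the old medium on and replace the lid.
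- Aspirate from the edge, leaving a thin film, and dispense gently down the wall so you don't lift the cells.
- Spread each construct's replicates across rows, so one mishap can't take out a whole condition.
- Look at the wells before and after the medium change, and set a Renilla cutoff in advance. Ten times blank is a reasonable minimum, though your good runs may justify a higher one.

There's no reason to remake the plasmids. I'd only check that DNA mix if Renilla comes back low under a healthy, intact monolayer.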